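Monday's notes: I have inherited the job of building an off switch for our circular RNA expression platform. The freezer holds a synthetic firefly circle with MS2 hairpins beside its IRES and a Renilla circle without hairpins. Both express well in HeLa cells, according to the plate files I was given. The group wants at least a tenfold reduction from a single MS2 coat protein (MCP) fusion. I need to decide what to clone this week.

My instinct is to cross off everything that works on caps or tails and clone YTHDF2. That would throw away my best prospects. Tethered CNOT7 and DCP1A can each reach tenfold repression on a synthetic circle, while YTHDF2 does not even halve output from plasmid-derived ones. I cannot reason from substrates when catalytically dead CNOT7 still represses and DCP2, which actually removes caps, apparently does not. They may recruit other machinery, but that is unproven.

So I will clone MCP fusions of CNOT7 and DCP1A and transcribe capped, tailed mRNAs. I will treat the circles with RNase R and inspect them on a gel. A day after seeding 20,000 cells per well, I will transfect 100 ng of effector, target and reference at 6:1:1. My 48-hour criterion is a firefly/Renilla ratio no more than 0.1 times the Flag-MCP ratio, with Renilla unchanged and hairpins required.

The supporting evidence is slim, and our hairpin position may behave differently, so I will promise nothing until I have that plate. Any claim of degradation must wait for junction-spanning RT-qPCR.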